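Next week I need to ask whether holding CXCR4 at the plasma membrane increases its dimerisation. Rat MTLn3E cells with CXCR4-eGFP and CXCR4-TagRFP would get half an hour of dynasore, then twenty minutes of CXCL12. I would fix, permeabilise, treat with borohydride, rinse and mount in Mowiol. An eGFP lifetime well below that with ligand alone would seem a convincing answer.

It would convince me wrongly. In this preparation, dynasore treatment adds fluorescence to both colours and cuts the apparent lifetime to roughly a third, imitating strong FRET. Most likely the compound itself emits. Real ligand-induced dimerisation removes only about a tenth, so it would be swamped.

Any substitute drug needs fully processed cell-free, untransfected and donor-only wells, compared with vehicle before fixation and after mounting. I want no extra light in either channel and no lifetime shortening.

I will drop dynasore, knock down dynamin instead and confirm that CXCR4 stays at the surface.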